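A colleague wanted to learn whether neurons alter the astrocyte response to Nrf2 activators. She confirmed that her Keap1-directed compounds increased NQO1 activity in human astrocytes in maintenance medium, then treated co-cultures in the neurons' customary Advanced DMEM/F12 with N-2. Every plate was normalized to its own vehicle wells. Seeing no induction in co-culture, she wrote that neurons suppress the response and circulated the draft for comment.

The conclusion does not follow, because the medium changed when the neurons arrived. This neuronal medium can raise resting Nrf2 activity in astrocytes without any neurons, cAMP or GDNF. Keap1-directed compounds may then lose their whole effect in co-culture, and normalization makes an already active pathway look silent.

She should compare basal media before adding replicates or withdrawing supplements. Astrocytes alone, at matching density and exposure time, should receive vehicle or 10 nM CDDO-Me for about 30 hours in maintenance medium, the neuronal medium and Neurobasal with B-27. Using readings in the linear range, she should report both vehicle relative to maintenance vehicle and treated relative to vehicle. A high first ratio with a second near 1 points to a ceiling. Nrf2 knockdown, against a non-targeting control, would show whether the rise depends on Nrf2.

Neurobasal/B-27 is the first replacement to try, although its modest support comes from astrocytes alone with 20 mM added KCl. She must confirm a low baseline, neuronal differentiation and co-culture induction before sizing a new experiment.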